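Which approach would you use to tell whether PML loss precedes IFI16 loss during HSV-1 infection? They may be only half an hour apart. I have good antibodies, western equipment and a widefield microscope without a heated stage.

I'd use immunofluorescence on fixed coverslips, co-staining PML and IFI16, because cells can start viral expression hours apart even after synchronised entry, blurring a half hour gap on a western.

Adsorb at MOI 20 for an hour at 4°C, add warm medium, and fix every 30 minutes from 1 to 6 hours. Include mocks and, if possible, an ICP4 co-stain. Score about 200 infected nuclei per time point, blind and at fixed exposures, in three infections. If PML goes first, nuclei lacking only PML should greatly outnumber those lacking only IFI16. Check that this holds across intensity thresholds.

Block with human IgG, since the viral Fc receptor binds rabbit antibodies. Run parallel westerns too, because dispersal of PML foci can look like degradation. If their timing is too blurred, shifting from the cold to 39°C may tighten onset. Heat can itself affect PML, so include 39°C mocks and confirm the order by staining at 37°C.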